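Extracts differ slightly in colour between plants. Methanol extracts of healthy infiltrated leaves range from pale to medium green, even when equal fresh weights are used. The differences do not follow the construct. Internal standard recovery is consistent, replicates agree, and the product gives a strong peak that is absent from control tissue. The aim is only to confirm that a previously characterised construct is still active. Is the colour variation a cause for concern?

No, the colour variation is not a concern, and your results confirm that the construct is active. You have a strong product peak that is absent from controls, agreement between replicates and consistent internal standard recovery.

Methanol extracts chlorophyll readily, and chlorophyll per gram of fresh leaf varies with leaf age, light exposure, nutrition and water content. Pale to medium green is an ordinary range for healthy plants, and the lack of any relationship with the construct fits that explanation. There is no need to repeat the infiltration, remove the pigment or correct for it.

For future runs, a few habits are useful:

- If you want to compare yields closely, use leaves at the same position on plants of the same age, and spread each construct across several plants.
- If you inject many crude extracts onto a reversed-phase column, use a guard column and finish each gradient with a strong organic wash, since pigments accumulate.
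- If the product is stable, keep an aliquot of this extract in the dark at minus 20 degrees or colder as a reference for the next check.

Record the construct as active and go ahead with the experiment you wanted it for.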